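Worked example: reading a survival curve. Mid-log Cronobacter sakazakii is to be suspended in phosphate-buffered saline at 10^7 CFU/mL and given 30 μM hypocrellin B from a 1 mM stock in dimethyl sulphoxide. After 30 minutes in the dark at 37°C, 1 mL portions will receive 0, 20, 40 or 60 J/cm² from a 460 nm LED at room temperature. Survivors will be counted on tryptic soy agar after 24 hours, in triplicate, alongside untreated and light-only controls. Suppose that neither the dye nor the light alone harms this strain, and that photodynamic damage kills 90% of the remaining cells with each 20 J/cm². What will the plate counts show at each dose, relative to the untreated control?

The counts will fall tenfold with each step in light dose.

| Dose (J/cm²) | Survivors (CFU/mL) | Relative to untreated | Log reduction |
|---|---|---|---|
| 0 | About 10^7 | 100% | 0 |
| 20 | About 10^6 | 10% | 1 |
| 40 | About 10^5 | 1% | 2 |
| 60 | About 10^4 | 0.1% | 3 |

The light-only controls will stay at about 10^7 CFU/mL.

Killing needs both dye and light. Hypocrellin B absorbs blue light and passes the energy to oxygen, producing reactive species that damage the cells. At zero dose the dye is never excited, so the count matches the untreated control. Each 20 J/cm² then leaves one tenth of the cells that were still alive, so the surviving fractions multiply, giving 0.1, 0.01 and 0.001. Plotted as log10 CFU/mL against dose, the points form a straight line that drops one log per 20 J/cm².

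You might wonder about the solvent, since diluting a 1 mM stock to 30 μM leaves 3% dimethyl sulphoxide. To distort the curve, it would have to kill a substantial share of the cells, and enteric bacteria generally tolerate a brief exposure at this level. It is also present in the dye-only sample, which we are told is unharmed, so it does not change the prediction.

To obtain about 100 colonies from 0.1 mL, plate the 10^-4 dilution for the controls and zero dose, 10^-3 for 20 J/cm², 10^-2 for 40 J/cm² and 10^-1 for 60 J/cm². The triplicates will scatter a little, but far less than the tenfold steps between doses, and even the highest dose will leave plenty of survivors to count.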